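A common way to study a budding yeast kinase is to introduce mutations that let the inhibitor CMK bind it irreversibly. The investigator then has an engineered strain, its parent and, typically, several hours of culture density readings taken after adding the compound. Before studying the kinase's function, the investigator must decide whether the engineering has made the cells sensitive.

Inhibition by CMK can fade within one cell cycle in liquid yet suppress growth for days on agar. Normal growth curves therefore cannot establish resistance. Instead, spot serial dilutions of both strains on plates containing about 10 µM CMK or solvent alone. After two to three days, sensitivity appears as drug-dependent loss of growth, or smaller colonies, in the engineered strain only. When liquid is necessary, assay substrate phosphorylation at about 15 minutes or replenish CMK every 20–30 minutes. Evidence across laboratories is inconsistent, so verify the duration with an immunoblot time course.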